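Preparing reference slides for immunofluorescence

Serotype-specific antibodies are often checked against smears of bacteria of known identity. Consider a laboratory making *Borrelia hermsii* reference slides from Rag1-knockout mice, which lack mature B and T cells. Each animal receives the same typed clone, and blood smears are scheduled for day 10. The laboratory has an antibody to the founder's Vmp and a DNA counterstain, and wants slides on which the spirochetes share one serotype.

An antibody-free host does not hold the serotype fixed. Spontaneous gene conversion adds variants while the founder survives, so plan for mixtures by day 10 and make slides earlier. That expectation rests on limited SCID evidence, while undetectable switching at day 3 is known from immunocompetent mice. Check the timing in Rag1 knockouts by staining serial smears beside the inoculum and counting the counterstained spirochetes that lack founder Vmp. Bright founder staining alone cannot establish purity. Choose the earliest day with enough cells, and confirm it by typing the vmp expression locus.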